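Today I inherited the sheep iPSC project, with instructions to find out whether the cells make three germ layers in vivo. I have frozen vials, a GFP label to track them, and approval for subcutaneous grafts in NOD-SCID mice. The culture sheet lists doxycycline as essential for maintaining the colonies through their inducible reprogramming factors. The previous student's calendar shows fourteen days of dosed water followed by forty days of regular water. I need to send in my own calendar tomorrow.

If the colonies cannot maintain themselves without induction, I have no reason to assume a graft will. Dependent pig grafts can lose most of their bulk within a week off doxycycline. Forty days might leave me with a scar and no answer, so I need plenty of tissue before I stop.

I will provide 2 mg/mL in the water from injection until each tumor gets near 10 mm, inside our welfare limits. I will reserve seven weeks for that, but the measurement will trigger the switch. After it come daily caliper checks and harvest at one week. A halved diameter or a reading of 5 mm means I harvest immediately.

I want at least six dosed mice, plus six undosed ones kept just as long. Since the tissue may look immature, I will add βIII-tubulin, smooth muscle actin and SOX17 to the histology, accepting only GFP-positive cells. Even success will not prove full reprogramming.

I am extrapolating from one porcine line. My first sheep regression curves will tell me whether to adjust.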